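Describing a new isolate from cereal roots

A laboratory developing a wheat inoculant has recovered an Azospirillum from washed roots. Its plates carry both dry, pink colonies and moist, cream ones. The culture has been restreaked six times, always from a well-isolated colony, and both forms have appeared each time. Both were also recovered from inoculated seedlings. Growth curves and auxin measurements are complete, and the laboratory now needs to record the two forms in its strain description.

The description should wait, because this culture may contain two organisms. Streaking purifies only when a colony grows from one cell. Different bacteria can cling together, land on the agar as a unit and form a colony that looks perfectly isolated. They can colonize a root together too. Persistence through either process is therefore no evidence that one strain has two forms.

Proceed as follows, taking most care over dispersal in step 2.

1. Run BOX-PCR on three or more independent cultures. Substantially different patterns point to a mixture, although a single variable band means little.
2. Suspend one colony in buffer with sodium deoxycholate, and vortex at maximum speed for five minutes. There is no established concentration, so test a dilute series and a detergent-free control. Use a level that both forms survive, since losing one to the detergent would look like successful purification.
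3. Plate dilutions and incubate for at least a week, so that slow growers can appear. Pick several colonies of each form.
4. Subculture these lines, checking that each keeps one appearance and one reproducible fingerprint.
5. Inoculate seedlings with each line separately, leaving some uninoculated. A pure line that colonizes roots should return only its own form. Retain lines that do not colonize.
6. Sequence the 16S rRNA gene, and support the identification with housekeeping genes or MALDI-TOF. Compare fingerprints as well, because two strains can share a species name.

Stable, genetically distinct lines are co-isolated strains, and each needs its own growth and auxin measurements. Dimorphism becomes plausible if the forms match genetically, particularly when well-dispersed cells still produce both. In the meantime, record two colony types with purity unresolved.

This treatment rests on limited experience with nodule bacteria. The detergent-free control will help show whether deoxycholate adds anything for your organism.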